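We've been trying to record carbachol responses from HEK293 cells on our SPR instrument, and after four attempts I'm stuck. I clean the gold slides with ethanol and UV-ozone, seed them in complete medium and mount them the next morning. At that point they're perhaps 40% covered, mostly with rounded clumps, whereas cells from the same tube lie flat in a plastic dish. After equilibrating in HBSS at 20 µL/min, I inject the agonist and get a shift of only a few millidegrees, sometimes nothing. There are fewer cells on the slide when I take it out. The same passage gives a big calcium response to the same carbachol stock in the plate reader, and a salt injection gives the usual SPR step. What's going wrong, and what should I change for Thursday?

Your best bet is poor attachment to bare gold. SPR senses only the first couple of hundred nanometres, so sparse, rounded clumps give little signal, and HEK293 cells wash off easily. Your calcium and salt controls clear the agonist and optics.

For Thursday:

1. Coat the cleaned, sterile slides with 50 to 100 µg/mL poly-D-lysine for an hour, then rinse three times with sterile water. Fibronectin at 10 µg/mL in PBS is a good alternative, so prepare both if you can.
2. Seed a single-cell suspension on Tuesday at about 100,000 cells/cm², or 150,000 to 200,000 on Wednesday. Mount only slides with flat cells and roughly 90% coverage.
3. Use warm, degassed HBSS containing calcium, magnesium and 20 mM HEPES. Keep the slide wet during mounting, start at 5 to 10 µL/min and allow at least 30 minutes for a stable baseline.
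4. Inject buffer first, then 100 µM carbachol in that same buffer, and record for 20 minutes.

Photograph the sensing area before mounting and after the run. Rounded cells beforehand point to the coating, while losses afterwards point to shear or bubbles, in which case stop the flow once the agonist arrives.

If neither coating holds, try positively charged polyethyleneimine (PEI) at 100 µg/mL for two hours at 37 °C, rinsing twice with sterile water because free PEI is toxic. Its benefit varies between cells and sensors, so check spreading against a poly-D-lysine slide.

If an intact layer still gives little response, run a full angular scan. Cells shift the resonance substantially, so a fixed angle chosen in buffer may miss the sensitive slope.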